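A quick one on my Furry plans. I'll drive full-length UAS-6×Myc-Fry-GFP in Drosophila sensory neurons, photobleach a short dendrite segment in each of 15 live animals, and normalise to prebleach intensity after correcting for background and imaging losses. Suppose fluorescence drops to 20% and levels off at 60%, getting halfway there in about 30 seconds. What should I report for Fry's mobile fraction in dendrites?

Let's draw three levels: 100 before the bleach, 20 just after and 60 at the plateau. We removed 80 points and recovered 40, so what else could have shaped that curve?

The laser can push GFP into a reversible dark state, but that usually contributes little after a strong bleach, far short of 40 points. It also destroys some of the pool that supplies recovery. To cause this plateau alone, it would have to remove roughly 40% of the accessible fluorescence, which is unlikely for a short segment connected to an arbor and soma.

The tags could shed free GFP, but that would refill a short segment within a few seconds at most, so it doesn't fit a 30-second half-time. Tagging and UAS overexpression could also alter or saturate Fry's binding. We can't size that from this curve, but it limits extrapolation to endogenous Fry without changing the measurement for our fusion.

We should report a mobile fraction of about 50%, from (60 − 20)/(100 − 20), with a half-time of about 30 seconds, for overexpressed Myc-Fry-GFP in dendrites. We calculate it per animal and give the mean and spread across the 15. The other half is immobile on the timescale of our recording.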